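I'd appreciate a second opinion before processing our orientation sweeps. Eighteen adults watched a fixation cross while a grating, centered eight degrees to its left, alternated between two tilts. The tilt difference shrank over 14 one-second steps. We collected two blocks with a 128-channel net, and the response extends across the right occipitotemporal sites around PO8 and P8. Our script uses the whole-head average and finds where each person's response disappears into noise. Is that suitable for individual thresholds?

A whole-head average is the standard choice, and its weakness is that it leaves shared posterior background in the recording. That matters most when a central grating produces a tight peak at Oz, where subtracting a small occipital cluster can remove proportionally more noise than response.

Your grating, however, sits in the left field, and its response spreads over the right side of the scalp. There is no compact midline peak for an Oz cluster to isolate, so keep your script's reference.

Repair bad channels and reject movement artifacts before forming the average. At each tilt step, average trials in time and measure the Fourier amplitude at the response frequency. Convert it to z by subtracting the mean of the surrounding noise bins and dividing by their standard deviation. Use each person's electrode with the best mean z across the seven largest tilts. Working toward smaller tilts, take the last nonsignificant step with at least three of its four predecessors above 2.33. Finally, check agreement between your two blocks.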